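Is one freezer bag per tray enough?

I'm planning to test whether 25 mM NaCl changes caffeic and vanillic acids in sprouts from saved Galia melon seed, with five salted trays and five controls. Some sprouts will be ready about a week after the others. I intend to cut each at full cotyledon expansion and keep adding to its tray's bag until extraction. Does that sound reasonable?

Use two bags per tray. Late melon sprouts average roughly four times the hydroxycinnamic acids and a quarter of the hydroxybenzoic acids of early ones, and you're measuring one of each. That gap generally outweighs mild salt. Salt can also increase the late share, shifting a mixed bag's concentration by itself.

At 20 °C with 12-hour days, try days 6 and 14 for controls and 7 and 15 for salt. Splitting hasn't been tested head to head with pooling, but it keeps those groups distinguishable. Count, weigh and assay each pick, then fit salt, cohort and their interaction, allowing for shared trays.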